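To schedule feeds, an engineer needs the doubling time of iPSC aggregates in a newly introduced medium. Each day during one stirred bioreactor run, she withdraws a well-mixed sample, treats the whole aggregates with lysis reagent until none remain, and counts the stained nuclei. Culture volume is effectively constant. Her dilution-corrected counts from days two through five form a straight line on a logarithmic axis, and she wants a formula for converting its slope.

Each count arises from nuclei released from a known volume of culture. With approximately one nucleus per cell, the recorded concentration is y(t) = rC(t), where C is the true cell density and r is the fraction detected.

When aggregates are stirred in enzyme before counting, r includes survival through that treatment. After a medium change, it can fall sharply despite good viability, and a gently dissociated reference is needed. Here, whole aggregates go directly into a nuclei assay. No stirred digestion stands between culture and count, so the ordinary assumption of constant r is reasonable.

Exponential growth gives C(t) = C₀ exp(μt). Substituting and taking logarithms gives:

ln y(t) = ln(rC₀) + μt.

A constant detection fraction therefore changes only the intercept. Regress the natural logarithm of the counts on time for days two through five, and take the slope as μ. Doubling requires exp(μT) = 2, so T = ln(2)/μ. The engineer can use this net doubling time to plan feeds within the fitted interval.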